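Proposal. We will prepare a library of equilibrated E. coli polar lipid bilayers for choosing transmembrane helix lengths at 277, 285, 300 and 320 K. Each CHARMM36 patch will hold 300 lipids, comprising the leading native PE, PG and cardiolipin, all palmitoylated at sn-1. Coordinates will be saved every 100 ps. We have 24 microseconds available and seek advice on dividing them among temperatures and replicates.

Review. The allocation assumes that a few prevalent components behave like the blend they came from. Narrowing a blend often lets it pack more regularly, and replication cannot remove a bias shared by every run.

These patches would be 50% saturated, compared with roughly 37% for the extract, and would lack minor chains that probably sustain fluidity. The colder entries could be precisely measured yet too thick, favouring helices that are too long.

Please revise the composition before scheduling production. Dominant native chains alone can produce excess order, which may be offset by exchanging 18:1 Δ11 for non-native Δ9, kinked nearer its midpoint. The saturated share must also be retained, even though that entails a lipid with two kinked chains. I suggest 72% POPE, 23% di-cy17:0 PG (cis-9,10), and 5% cardiolipin with one oleoyl, one cy17:0 and two 16:0 chains.

Because outcomes elsewhere have been uneven, spend half the budget on validation. Give this mixture and a full-composition reference three one-microsecond runs each at 277 K, and one each at the other temperatures. Compare area, thickness and trans fraction, including their slopes. Release the remaining twelve microseconds if they agree, allowing about 0.02 nm of surplus thickness in the cold.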